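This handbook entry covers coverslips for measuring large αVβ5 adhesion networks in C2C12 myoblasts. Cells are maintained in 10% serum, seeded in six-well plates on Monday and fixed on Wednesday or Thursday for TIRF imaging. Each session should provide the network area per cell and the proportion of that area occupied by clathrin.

Large networks form within three days on fibrillar collagen I but take about ten on vitronectin.

1. Mix cold collagen I (3–4 mg/mL), 10× DMEM and 10× bicarbonate/HEPES buffer 8:1:1, reaching pH 7.4 so fibrils can form.
2. Spread very thinly, because TIRF is shallow. Polymerize for 30 minutes at 37 °C in 5% CO₂, and seed wet.
3. Outline networks using αV plus stonin1, because they mostly lack clathrin. Divide the clathrin-positive area inside by network area.
4. Check both coatings daily on your first run, because the timing evidence is qualitative.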